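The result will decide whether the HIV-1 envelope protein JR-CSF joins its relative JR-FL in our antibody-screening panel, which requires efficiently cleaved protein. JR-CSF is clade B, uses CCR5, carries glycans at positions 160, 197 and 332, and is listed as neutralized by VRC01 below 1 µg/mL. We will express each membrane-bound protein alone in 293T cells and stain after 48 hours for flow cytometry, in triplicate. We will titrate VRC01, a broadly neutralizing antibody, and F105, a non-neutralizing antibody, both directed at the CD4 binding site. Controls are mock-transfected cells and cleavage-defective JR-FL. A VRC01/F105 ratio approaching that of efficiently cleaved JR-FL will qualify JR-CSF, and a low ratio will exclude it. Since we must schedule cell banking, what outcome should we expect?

For the ratio to report cleavage, VRC01 must reach its site about equally well on both proteins, while F105 binds mainly the open, uncleaved forms. The F105 half is reasonable, since closed trimers hide its epitope and cleavage-defective JR-FL will show us the contrast. Differences in expression should largely cancel because both antibodies sample the same cells, and mock transfection gives us the background. Limited furin in 293T cells is also a lesser worry, as both proteins face the same supply.

The glycans are where the comparison could slip. Those at 160 and 332 lie at the apex and the base of V3, away from the CD4 binding site. The one at 197 sits at the rim of that site and restricts antibody access on the assembled trimer. JR-FL naturally lacks it, whereas JR-CSF carries it. Our reference is therefore unusually accessible to VRC01, and a properly cleaved, tightly closed JR-CSF trimer could stain considerably less. The glycan may hinder F105 too, but if that signal is already near background or comes from a few open molecules, it cannot fall in proportion. The numerator would drop, taking the ratio with it.

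Does neutralization below 1 µg/mL remove that concern? It shows that the epitope is present, but neutralization requires occupying only enough sites to disable a virion's few spikes, typically during a warm incubation. Bright staining requires high occupancy across the cell surface that survives washing. Titration will help with a modest affinity difference, but may not overcome slow, obstructed binding. Neither JR-FL control carries this glycan, so neither would reveal the cause.

We should expect a real risk that JR-CSF gives a lower ratio than JR-FL despite being efficiently cleaved. I consider that more likely than not, though I am unsure how large the gap will be. Let us keep its banking slot provisional and decide by blotting biotinylated surface protein for gp120 versus uncleaved gp160, alongside both JR-FL controls, so that a low ratio alone cannot exclude it.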